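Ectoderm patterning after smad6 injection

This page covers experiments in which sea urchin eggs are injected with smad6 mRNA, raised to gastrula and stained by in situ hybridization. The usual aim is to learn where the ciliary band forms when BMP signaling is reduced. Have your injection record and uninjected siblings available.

1. Check the dose before predicting a BMP knockdown pattern, because abundant Smad6 also suppresses Nodal responses. In Paracentrotus lividus, onecut/hnf6 expands dorsally below about 180 µg/ml but fills the ectoderm above about 220 µg/ml. Intermediate doses are uncertain.
2. Titrate each preparation across both ranges, since these limits are qualitative and delivery varies.
3. Stain for the Nodal target chordin at swimming blastula, because dorsal msx disappears whichever pathway is blocked.
4. Borrow the BMP phenotype only where msx is lost and chordin survives. Otherwise, you risk overlooking conversion of the entire ventral territory.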